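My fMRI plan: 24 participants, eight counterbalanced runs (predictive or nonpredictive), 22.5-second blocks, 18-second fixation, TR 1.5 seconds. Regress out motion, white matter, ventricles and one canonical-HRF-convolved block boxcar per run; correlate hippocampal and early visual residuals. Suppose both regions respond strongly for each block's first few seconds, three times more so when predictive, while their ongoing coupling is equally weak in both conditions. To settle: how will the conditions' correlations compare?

I need to work out what is left after the regression, because that is what gets correlated. The convolved boxcar describes a response sustained for 22.5 seconds, whereas these regions respond strongly for just the first few. One fitted amplitude cannot make those shapes agree. Each block will leave a positive residual early on and a negative one later, at nearly the same times in both regions. Fitting each run separately adjusts the boxcar's height but not its shape. Motion, white matter and ventricle regressors won't remove a local neural response, and counterbalancing won't help because the response belongs to the condition.

Is the leftover large enough to matter? It would have to be tiny relative to ongoing fluctuations to be harmless, but the responses are strong, and averaging across a region preserves them while reducing noise. Tripling their amplitude also gives about nine times the shared variance. As a rough illustration, I'll take a true correlation of 0.10 and a leftover with 5% of the background variance in nonpredictive runs. The measured correlation becomes 0.15/1.05, or about 0.14. In predictive runs the leftover is 45%, giving 0.55/1.45, or about 0.38. Different haemodynamic lags in the two regions would soften this, but their broad responses should still overlap substantially.

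So I expect higher correlations in predictive runs, even though ongoing coupling is identical, and this would be easy to misread as stronger connectivity. I would replace the boxcar with a finite impulse response model, using 27 regressors to cover each 40.5-second block and fixation cycle, fitted separately by participant, region and condition. I would then check that the residuals no longer correlate when one region's blocks are paired with different blocks of the same condition from the other region. With the evoked response removed, the conditions should be similarly weak, unless shared block-to-block variation in response amplitude leaves some excess.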